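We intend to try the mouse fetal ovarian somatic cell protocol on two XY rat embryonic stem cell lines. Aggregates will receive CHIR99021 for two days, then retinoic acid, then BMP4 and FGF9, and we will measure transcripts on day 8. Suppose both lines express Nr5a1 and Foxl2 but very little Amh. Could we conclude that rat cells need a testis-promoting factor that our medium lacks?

Not from that alone. Your procedure begins by stimulating a pathway that later takes sides in the decision you are measuring. Wherever that happens, a missing fate might reflect a lingering push toward its alternative, with no ingredient missing at all.

CHIR99021 activates WNT, which favours ovarian development. XY mouse cells given this protocol show just the pattern you describe, possibly because that early effect outlasts the medium changes. I would suspect the same in rat, in which case you might waste months screening growth factors.

In mouse, the correction is to keep the early CHIR99021 and add the WNT inhibitor IWR1 at 20 μM on day 4. BMP4 stays at 20 ng/mL, despite being pro-ovarian in embryos, and FGF9 stays at 2 ng/mL, preferably with 10% KnockOut Serum Replacement. Functional Sertoli-like cells appear by about day 8. Rat dose and timing may differ, so run that condition beside untreated aggregates, sampling on day 8 and later. If WNT activity is the obstacle, IWR1 should raise Amh and Dhh and lower Foxl2 in the Nr5a1-positive cells.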